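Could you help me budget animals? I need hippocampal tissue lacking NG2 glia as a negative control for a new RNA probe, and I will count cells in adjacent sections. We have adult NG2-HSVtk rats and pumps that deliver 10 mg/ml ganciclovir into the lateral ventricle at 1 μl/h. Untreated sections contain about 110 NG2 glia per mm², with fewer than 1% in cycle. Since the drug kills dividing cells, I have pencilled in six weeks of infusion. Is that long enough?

Plan on two days. Your pumps supply 10 mg/ml × 1 μl/h × 24 h = 240 μg daily, which should remove about 85% of these glia in one day and over 99% in two. Multiplying 110 by the surviving fractions gives roughly 17 per mm², and then one or fewer.

Your six weeks assumes that division stays at its resting rate. However, NG2 glia divide to replace dead neighbors, and with drug always present, the replacements become targets too. This appears fast enough to reach virtually the whole population within 48 hours.

Results differ among laboratories, so confirm the timing in a few of your rats, alongside vehicle controls and drug-treated wild types. Count cells carrying both NG2 and Olig2, since debris and pericytes also stain for NG2. Make sure Olig2-positive, NG2-negative cells have not increased, which would suggest marker loss.

Take your probe sections near the ventricle on the infused side, where depletion is strongest. Expect inflammation and heavy neuronal loss there, so a vanished probe signal will not by itself establish a glial source.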